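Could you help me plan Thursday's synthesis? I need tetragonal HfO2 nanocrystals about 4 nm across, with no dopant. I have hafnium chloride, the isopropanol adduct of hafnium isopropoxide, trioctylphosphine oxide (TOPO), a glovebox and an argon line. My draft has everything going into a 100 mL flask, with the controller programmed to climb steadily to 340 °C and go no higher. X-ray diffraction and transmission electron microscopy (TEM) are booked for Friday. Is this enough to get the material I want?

Change when the precursors go in. Warming them gradually with the solvent gives monoclinic rods, even if you stop at 340 °C. Dropping them into TOPO that is already hot gives tetragonal dots. The likely explanation is that rods nucleate between 200 and 340 °C, whereas skipping that range produces small, rounded crystals whose surface energy favors the tetragonal phase. The mechanism is inferred, and no ramp is known to be fast enough to serve instead.

1. In the glovebox, blend 0.64 g of HfCl4 with 0.95 g of the isopropoxide adduct, which is 2 mmol of each. Seal the powder in a glass transfer vessel that fits your flask.
2. Put only 10 g of degassed TOPO in the three-neck flask and bring it to 340 °C under argon. If you prefer slightly smaller dots, use 390 °C, which keeps the phase. Do not swap in triphenylphosphine oxide, which yields monoclinic prisms.
3. Set up a shield and vent into the hood, because flammable and corrosive vapors can come off quickly. Stir vigorously and tip in the whole charge against an argon counterflow.
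4. Hold the temperature. Two hours is a starting point borrowed from the ramped synthesis, so refine it with aliquots.
5. Cool to about 80 °C and wash with acetone.
6. On Friday, identify the phase by diffraction, remembering that tetragonal and cubic hafnia are hard to separate at this size.
7. Measure a few hundred particles by TEM at low dose, since high-resolution imaging can turn them monoclinic.

Expect an aspect ratio near 1.3. If it is 2 or more, suspect monoclinic growth and check the temperature during addition. Dots a little above the predicted 3.6 nm stability limit are no cause for alarm.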